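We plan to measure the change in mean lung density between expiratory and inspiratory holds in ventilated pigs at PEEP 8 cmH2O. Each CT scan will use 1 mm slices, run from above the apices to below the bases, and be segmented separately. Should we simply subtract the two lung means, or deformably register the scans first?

Best answer: Moving tissue does raise a question, since a mean can shift just because different material gets counted. That happens in a fixed slice above a pig's diaphragm, where density can rise about 3 HU/mm towards the hila. Inspiration brings denser lung into view, making the observed fall conservative. Reports are mixed, so people using single slices should check their own gradient.

But that error needs tissue to enter or leave the measured region. Your scans both contain the entire lung, so whatever leaves one slice is counted in another. Registration would add nothing to this endpoint. Segment both scans by the same rules, calculate each whole-lung mean, and subtract expiration from inspiration.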